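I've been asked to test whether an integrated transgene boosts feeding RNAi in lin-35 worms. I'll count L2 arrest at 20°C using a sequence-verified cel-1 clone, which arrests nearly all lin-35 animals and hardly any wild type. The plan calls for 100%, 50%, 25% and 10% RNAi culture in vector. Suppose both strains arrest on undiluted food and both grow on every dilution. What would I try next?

I wouldn't blame failed induction, since arrest on undiluted food would show that the culture works.

What strikes me is that the entire change would lie in an interval I hadn't sampled. Two populations with different tipping points look identical if every dose is above both or below both. And a treatment that is barely adequate puts those points near the top of the range.

That probably describes cel-1, given how little it does in wild type. My strains could separate somewhere above half strength, and I'd have discarded a working transgene. The evidence is slight, but cutting this culture by only a third can leave about 5% of lin-35 arrested.

So I'd fill that gap, and may as well do it from the outset. I'll match densities and put both strains on 100%, 85%, 75%, 67% and 50%, plus vector alone, all in one batch. I want the strongest mixture that leaves plain lin-35 at roughly 5–20%. If arrest collapses between neighbouring mixtures, I'll try the comparison at the weaker one, where a boost still has room to show.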